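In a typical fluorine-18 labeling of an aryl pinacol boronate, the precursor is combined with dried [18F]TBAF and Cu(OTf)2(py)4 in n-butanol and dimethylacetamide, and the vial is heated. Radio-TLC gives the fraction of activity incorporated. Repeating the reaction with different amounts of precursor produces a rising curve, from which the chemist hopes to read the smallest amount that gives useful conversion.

Each point on the curve counts fluoride that became bonded to an aryl group before heating ended. Copper must bring those partners together, and which partner it meets first can matter. Conversion is therefore a function C(n, s) of both loading n and addition sequence s.

One unproven explanation is that a copper–fluoride complex, once formed, accepts the aryl group from boron more readily. Combining everything gives it no head start, and can forfeit about half the conversion when n is small. Extra precursor partly compensates, so the curve makes a sequence problem look like a precursor shortage.

It follows that s must be settled before n. Dissolve the dried fluoride in 200 µL n-butanol, add 7 µmol copper complex in 100 µL dimethylacetamide, and stir for five minutes at room temperature. Only then introduce 7 µmol boronate in 300 µL dimethylacetamide, and heat at 110 °C for 10–15 minutes.

The generality of the gain is uncertain, so replicate both sequences on your substrate, and expect no rescue from steric hindrance. Then, with pre-stirring and equimolar copper, find the smallest n for which C meets your target.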